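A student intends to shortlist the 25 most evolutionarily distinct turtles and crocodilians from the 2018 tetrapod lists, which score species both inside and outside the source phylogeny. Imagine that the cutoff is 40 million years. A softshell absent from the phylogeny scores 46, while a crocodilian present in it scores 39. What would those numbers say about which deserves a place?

**1. How are such scores produced?**

The crocodilian's comes from the tree: each branch length from root to tip is divided by its number of descendant species, and the shares are added. The softshell's is imputed using its relatives.

**2. Does 46 beat 39?**

Not on this evidence. In these animals, scores from incomplete trees hold up well, whereas many imputed scores exceed their recalculated values. Other clades and methods can give low or nearly unbiased scores, and labs report differing results, so the student must check these species instead of subtracting a fixed amount.

**3. How should the place be awarded?**

She should flag all imputed entries, recalculate every species on complete dated trees built from the best-sampled phylogeny, and rank the medians, comparing old and new scores for each kind. Failing that, a reliably dated split from its closest living relative older than 40 million years admits the softshell, since its score cannot be less than its terminal branch. With only a younger split, or none, she should list it as unresolved.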